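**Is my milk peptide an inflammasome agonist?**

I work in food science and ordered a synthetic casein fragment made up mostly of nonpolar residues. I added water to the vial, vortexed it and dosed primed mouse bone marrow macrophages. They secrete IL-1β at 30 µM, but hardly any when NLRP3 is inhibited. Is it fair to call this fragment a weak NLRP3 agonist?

Macrophages can activate NLRP3 simply by swallowing particles, and nonpolar peptides often remain particulate in water. That could explain both the inhibitor result and the apparent weakness, because little peptide would be dissolved.

Take fresh powder straight into neat DMSO at 1 mM. Titrate from 0.1 to 10 µM, watching the low end, with 1% DMSO throughout. Check the diluted samples for particles at 200×, then repeat the inhibition with both stocks. Distrust NLRP3 dependence that appears only alongside particles. Not every lab sees this, so test it on your fragment.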